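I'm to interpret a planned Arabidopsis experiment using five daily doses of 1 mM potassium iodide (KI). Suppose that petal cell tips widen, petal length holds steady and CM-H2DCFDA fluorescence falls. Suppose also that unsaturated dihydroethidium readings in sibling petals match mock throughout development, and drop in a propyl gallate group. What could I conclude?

I'd be inferring a molecule's role from one agent, which goes wrong if the agent also moves something else that feeds the outcome. T-type calcium blockers, for instance, shrink a neuron's voltage spike too, probably exaggerating their target's share of calcium entry. Repeated KI can similarly raise petal superoxide, making peroxide loss an incomplete description. Labs get differing results, so the local measurement decides.

Here that measurement is already included. Dihydroethidium reports superoxide, responds to the gallate control, and has room to rise, yet stays level under our own dosing. I'd take the ordinary reading and add no further groups: KI lowered the H2O2 signal and widened the tips, supporting a role for H2O2 in shaping them.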